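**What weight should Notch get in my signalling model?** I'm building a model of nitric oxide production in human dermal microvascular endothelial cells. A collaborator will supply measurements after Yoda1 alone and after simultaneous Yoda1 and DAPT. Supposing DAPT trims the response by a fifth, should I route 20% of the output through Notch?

Not yet, because your model's input may change too. DAPT lowers the calcium response to co-applied 0.5 µM Yoda1 in static cardiac microvascular cells, by a tentatively estimated 30%.

Ask for matched calcium recordings in the dermal cells, with and without each inhibitor. If DAPT lowers calcium, don't subtract percentages, as output needn't scale with it. Request 5 µM GI254023X, an ADAM10 inhibitor, and verify that it stops Notch1 cleavage while preserving calcium. Include the branch if that also reduces nitric oxide. Otherwise, leave its weight undetermined.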